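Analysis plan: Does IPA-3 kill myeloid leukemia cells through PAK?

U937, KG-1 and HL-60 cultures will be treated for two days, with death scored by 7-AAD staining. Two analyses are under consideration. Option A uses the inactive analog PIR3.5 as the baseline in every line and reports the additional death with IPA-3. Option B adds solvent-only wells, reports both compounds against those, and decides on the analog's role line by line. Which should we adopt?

Adopt Option B. Although PIR3.5 is mild in most leukemia lines, 20 μM for 48 hours kills around 90% of HL-60 cells, for reasons unknown, and IPA-3 kills only around 30%. Option A would make the inhibitor look nonspecific, though the compounds' side effects may differ.

Each culture will be divided among solvent, analog and inhibitor at the same density. An analog count near solvent makes the control usable but does not establish PAK dependence. If the analog kills substantially, we will neither subtract it nor declare IPA-3 off-target, and will report that line's mechanism as unresolved.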